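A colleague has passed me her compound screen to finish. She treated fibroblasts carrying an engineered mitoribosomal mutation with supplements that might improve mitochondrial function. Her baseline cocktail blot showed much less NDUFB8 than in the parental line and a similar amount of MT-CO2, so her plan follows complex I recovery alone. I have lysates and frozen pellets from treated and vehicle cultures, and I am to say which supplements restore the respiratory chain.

A rushed answer would declare the chain restored as soon as NDUFB8 came back, although complex IV might have been deficient all along and still be so. The plan assumes that normal MT-CO2 clears that complex. With a mitoribosomal defect, however, this mitochondrially made subunit can hold steady while its partners and the enzyme's activity decline.

I therefore need to redo the baseline before ranking anything. I will assay respiratory chain activities in vehicle-treated mutant and parental cells, and detect nuclear-encoded COX4 using a different host species and fluorescence channel to distinguish it from NDUFB8. I must also check that nobody used COX4 to correct for loading.

If complex IV activity lies below the control range, every promising supplement has to be judged on that activity too. If COX4 is consistently low, I will track its recovery as well. I can treat the complex as unaffected at baseline only if activity and several subunits agree with controls.

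Support for this behavior of MT-CO2 is limited, so these measurements must tell me whether our line shows it.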